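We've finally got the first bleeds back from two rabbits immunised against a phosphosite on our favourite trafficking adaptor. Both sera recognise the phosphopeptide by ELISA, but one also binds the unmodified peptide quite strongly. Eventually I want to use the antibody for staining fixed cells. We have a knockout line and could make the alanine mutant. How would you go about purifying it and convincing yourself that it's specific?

I'd purify both sera separately, starting with the more selective one. Binding to the unmodified peptide is common and usually removable. Keep boosting, since later bleeds are often better.

1. Couple each peptide, without carrier, at about 1 mg per ml of resin, using iodoacetyl resin if there's a terminal cysteine.
2. Dilute 5 ml serum in TBS with phosphatase inhibitors and pass it repeatedly over the unmodified peptide column.
3. Bind the flow-through to the phosphopeptide column, wash with 0.5 M NaCl, and elute with 0.1 M glycine, pH 2.5, into a tenth volume of 1 M Tris, pH 8.5. Dialyse into PBS.
4. Repeat both ELISAs, depleting again if necessary, then blot wild-type and knockout lysates.
5. Validate by staining, since clean blots don't guarantee clean images. Try 0.5 to 5 µg/ml on wild-type cells, knockouts, and knockouts rescued with matched levels of wild-type or alanine mutant protein. The mutant is worth making because it tests the site itself.
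6. Confirm that lambda phosphatase treatment of fixed, permeabilised cells removes the signal.

I'd be convinced by staining that disappears in the knockout, returns only with wild-type protein and is phosphatase-sensitive. If background persists, add 10 µg/ml unmodified peptide to the antibody and compare paraformaldehyde with methanol fixation.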